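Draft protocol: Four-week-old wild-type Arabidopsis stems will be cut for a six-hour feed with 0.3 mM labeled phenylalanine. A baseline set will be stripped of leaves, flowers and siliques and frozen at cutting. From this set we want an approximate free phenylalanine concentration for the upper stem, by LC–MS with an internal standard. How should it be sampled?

Comments: Grinding whole stems is simplest, but lets a combined measurement speak for one part. That misleads when other parts contribute disproportionately. Something comparable happens when a capping reagent gathers bound cysteine into a reading reported as free.

After feeding, this would matter. The basal 2 cm then carries 20–30 times the free label concentration of the stem above, probably because it captures incoming phenylalanine, so whole-stem figures overstate the upper pool.

The baseline stems, however, never meet the feed. They contain only endogenous phenylalanine, which is evenly distributed along the stem at this age. Ordinary pooling will serve.

1. Grind the frozen baseline stems whole, in replicate pools.
2. Extract a weighed portion with the internal standard.
3. Report free phenylalanine per gram fresh weight as the baseline.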